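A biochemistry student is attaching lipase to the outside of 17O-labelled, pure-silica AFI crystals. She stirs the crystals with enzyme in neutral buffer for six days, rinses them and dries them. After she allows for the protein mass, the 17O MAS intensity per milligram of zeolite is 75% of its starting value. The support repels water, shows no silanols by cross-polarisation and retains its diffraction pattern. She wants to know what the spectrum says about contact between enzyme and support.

Question 1. Does the missing quarter represent oxygen bound to enzyme?

That conclusion does not follow, because liquid water alone exchanges oxygen with pure-silica zeolites, including AFI. Traces of water enter hydrophobic pores and bonds break and re-form, even without detectable silanols. The isotope leaves while diffraction and 29Si spectra may barely change.

Question 2. Could that process account for so large a decrease?

Yes, it could. A week of stirring at room temperature can replace roughly 10–50% of the oxygen in such frameworks. Ordinary water leaves about 1 − f of the signal, where f is the exchanged fraction, so her result would correspond to f = 0.25. The range is only a rough guide, and she needs to measure her own AFI.

Question 3. What should she do next?

She should treat a small labelled portion in enzyme-free buffer with identical duration, stirring and drying. She should then compare short-flip-angle intensities per milligram of zeolite against dry stock, allowing several percentage points of uncertainty. Only a difference beyond that control can be attributed to adding enzyme.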